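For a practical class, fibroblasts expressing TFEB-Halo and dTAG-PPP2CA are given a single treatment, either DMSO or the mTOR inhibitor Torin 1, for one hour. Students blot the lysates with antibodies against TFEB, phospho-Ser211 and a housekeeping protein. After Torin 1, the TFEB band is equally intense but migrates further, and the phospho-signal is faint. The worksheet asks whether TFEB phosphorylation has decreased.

**1. When can a faint phospho-band mislead in cells with these tags?**

It can mislead when a chloroalkane bridge depletes the Halo fusion, reducing the signal without detectable dephosphorylation.

**2. Does that concern apply to the class?**

It does not. Torin 1 inhibits a kinase and does not bridge the tags. No Halo ligand was added, and TFEB abundance held steady.

**3. How should students answer?**

They should divide phospho-Ser211 by total TFEB and compare with DMSO as usual. The lower ratio and faster migration show decreased phosphorylation.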